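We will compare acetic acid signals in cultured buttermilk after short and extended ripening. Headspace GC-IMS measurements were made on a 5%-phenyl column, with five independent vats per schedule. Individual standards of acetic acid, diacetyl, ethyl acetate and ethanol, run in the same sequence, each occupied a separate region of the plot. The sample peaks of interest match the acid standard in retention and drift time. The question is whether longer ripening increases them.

Peaks will be assigned by ordinary standard matching. That approach can mislead where ethyl acetate and diacetyl share the acid's positions, since they may pass for acid that is itself undetected. Such overlap depends on the setup and must be checked locally, but our standards already show separation. We therefore need neither a hotter drift tube nor a polar column. We will integrate the acid peaks, subtract blanks and compare schedules with the vat as the experimental unit, reporting the difference with its confidence interval.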